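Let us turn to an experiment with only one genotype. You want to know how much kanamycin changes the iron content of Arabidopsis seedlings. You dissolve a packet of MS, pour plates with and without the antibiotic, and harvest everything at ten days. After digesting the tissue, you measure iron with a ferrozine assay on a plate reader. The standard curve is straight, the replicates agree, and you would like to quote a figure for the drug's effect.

Before you quote it, ask what your untreated seedlings were growing on. Packaged MS may include citrate, a chelator missing from the published recipe. One product has contained 50 µM, which is substantial beside 100 µM iron. Citrate can lower seedling iron by itself, and that loss can add to the loss from kanamycin. Your control may therefore already be depleted. Bring in a second genotype, and citrate can generate a zinc difference as well. Measuring the elements in the agar will tell you nothing about its presence.

So build the medium yourself from the separate salts. Divide it into three, and add 0, 0.5 or 1 mL of 100 mM citrate per litre, bringing each to pH 5.7. Pour each with and without kanamycin. For all six conditions, collect at least three pools of about 200 seedlings on day 10. Fit iron against kanamycin, citrate and their interaction, and quote the drug's effect at each citrate level.

Support for this comes from limited work, so include your packet medium and see which level it resembles.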